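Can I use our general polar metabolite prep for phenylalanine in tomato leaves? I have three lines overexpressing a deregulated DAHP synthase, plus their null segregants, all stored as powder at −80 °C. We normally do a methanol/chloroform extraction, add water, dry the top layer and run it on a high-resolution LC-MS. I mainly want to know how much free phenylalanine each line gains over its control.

Change the water step before you start. Your overexpressors may be rich in arogenate, which even slight acidity converts to phenylalanine. Expect about half to convert in your prep. The controls should have little, so you would overstate the gain, and a labelled phenylalanine spike would not warn you.

1. Keep 30–40 mg of powder on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline. Include 10 µM ¹⁵N-arogenate if you can, although relative comparisons can do without it.
2. Spin for 5 minutes at 20,000 × g and 4 °C.
3. Mix 175 µL of supernatant with 75 µL of chloroform and **135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10**. This is the crucial change, and it should hold conversion to a few percent.
4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of the top layer.
5. Dissolve it in 100 µL of 80% methanol with 1 mM NaOH so that it stays alkaline.
6. Run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.

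Look for two negative-mode peaks at m/z 164.071. The one matching a phenylalanine standard's retention time is your answer. The later one is arogenate converting inside the spectrometer. MS/MS will call both phenylalanine, so never merge them.

If you added the label, divide the moles of ¹⁵N-phenylalanine at phenylalanine's retention time by the moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. You want 0.05 or less. That fraction multiplied by the original arogenate pool estimates the false phenylalanine remaining.

Otherwise, put a second aliquot through with water and no NaOH, and see whether phenylalanine rises as arogenate falls. That comparison is worth doing anyway, since the size of the error is known only from limited Arabidopsis work.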